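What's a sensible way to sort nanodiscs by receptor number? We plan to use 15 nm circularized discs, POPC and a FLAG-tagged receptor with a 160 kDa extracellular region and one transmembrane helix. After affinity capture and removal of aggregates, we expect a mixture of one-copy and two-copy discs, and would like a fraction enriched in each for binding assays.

The standard choice is size exclusion, so consider whether size will track what you want to count. It misleads when unlike species overlap, as when stray viral RNA fragments match the length of silencing RNAs and get counted among them.

In circularized discs, this can happen with a wide barrel channel. Two-copy discs can elute behind one-copy discs, level with one-copy discs from a smaller scaffold. The likely explanation is that the extra copy replaces much of the lipid inside a fixed belt while adding little outside it.

Your receptor has the opposite proportions. A second helix displaces a handful of lipids out of hundreds, and brings another 160 kDa into solution, so the particle grows. Run a column suited to large complexes, and collect narrow fractions. Take the earlier material as enriched in two copies, and the later as enriched in one.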